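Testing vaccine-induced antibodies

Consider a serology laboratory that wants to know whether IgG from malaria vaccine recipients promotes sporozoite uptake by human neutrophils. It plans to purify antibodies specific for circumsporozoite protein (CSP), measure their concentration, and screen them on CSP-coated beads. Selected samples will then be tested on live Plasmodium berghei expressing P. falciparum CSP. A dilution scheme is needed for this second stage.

The parasite dilutions should be determined on parasites. With the potent monoclonals 317, L9 and CIS43, neutrophils spun onto sporozoites engulf them well at 5 ng/mL, although bead uptake largely vanishes under 100 ng/mL. Copying the bead range could thus skip the informative dilutions. Whether polyclonal antibodies behave similarly has not been established, so a small pilot comes first.

Test one sample on both targets at 0, 5, 100 and 1,000 ng/mL, matching donor, volume and target count. Spin 10,000 targets with antibody (2,500 g, 7 minutes) and shake (37°C, 25 minutes). Add 10,000 neutrophils without washing, spin (2,500 g, 5 minutes), and incubate for 25 minutes. Include L9 and its Fc-silent N297G counterpart at 5 ng/mL to show that the assay works, and monitor parasite viability at the upper doses.

If parasites respond only at higher concentrations, move the series upward. If they respond at 5 ng/mL, titrate from 125 to 0.04 ng/mL, retain one bead-active dose, and set the cohort's dilutions from that curve.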